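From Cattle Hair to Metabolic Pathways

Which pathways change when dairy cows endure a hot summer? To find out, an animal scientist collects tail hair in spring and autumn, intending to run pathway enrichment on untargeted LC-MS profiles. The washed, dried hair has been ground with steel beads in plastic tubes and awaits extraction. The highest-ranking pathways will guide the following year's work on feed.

Enrichment analysis depends on which metabolites are detected, so its reliability is partly decided at extraction. Pouring solvent into the grinding tubes exposes it to bead-scratched plastic, which releases contaminants even when the tubes are of high quality. These may be misannotated as metabolites, and they can suppress real ones. Blank filtering addresses only the first problem, so a pathway whose members fall below detection may appear uninvolved.

Instead, decant each dry powder into a clean, preweighed tube, holding back the beads and neither scraping nor rinsing. Reweigh, and only then add 1 mL of methanol for extraction. Correct for incomplete recovery by dividing each intensity by the transferred powder mass. Before annotation, exclude features below three times their level in blanks that underwent grinding, mock transfer and all later steps, and examine the samples for polymer series.

This precaution rests on little evidence, and its benefit may vary with the consumables. Gauge it by comparing feature counts and summed signal in transfer blanks with those in blanks extracted where they were milled.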